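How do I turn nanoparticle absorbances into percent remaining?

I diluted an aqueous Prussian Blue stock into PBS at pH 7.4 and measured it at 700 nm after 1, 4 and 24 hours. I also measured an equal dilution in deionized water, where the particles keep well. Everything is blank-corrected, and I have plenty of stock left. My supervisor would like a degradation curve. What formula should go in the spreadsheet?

Best answer: Use 100 × A(PBS, time t) / A(PBS, just after mixing). You are missing that denominator, so run the series again.

Your water value cannot stand in for it. When these particles leave mildly acidic water for pH 7.4, their peak moves to a shorter wavelength and loses about a fifth of its height in seconds. Acid reverses this change, whereas actual decomposition generally takes hours. Dividing by the water value would make a completely intact sample look only about 80% intact.

Bring the PBS to the assay temperature and blank with it. Add stock, mix, and read within a minute, giving each replicate its own 100% value. Stay at 700 nm for every later reading, and check that the pH holds.

Take a few extra readings in the opening minutes, too. If they fall quickly, extrapolate back to the moment of mixing. Don't rescue the old series with a flat 20% correction, because the size of the step may differ for your formulation. Keep the water tube only as a separate stability control.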